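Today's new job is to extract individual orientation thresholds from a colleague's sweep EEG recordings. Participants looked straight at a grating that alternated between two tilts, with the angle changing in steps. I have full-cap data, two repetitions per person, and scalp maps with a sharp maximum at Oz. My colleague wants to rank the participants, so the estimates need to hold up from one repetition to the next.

I should reference every channel to the mean of Oz, O1, O2, POz and Iz, once any faulty channels are fixed. It feels wasteful to subtract electrodes that contain response, but this amounts to a Laplacian: a sharp peak partly survives, while background common to the patch cancels. A whole-head average would give me a taller peak with most of that background still attached. For ranking people, I care about how clearly each step stands above noise.

So I'll average trials in time, transform each step, and express the response amplitude as standard deviations above the mean of the surrounding noise bins. Each person gets the single electrode with the best mean z across the larger-angle half. Averaging the cluster would just give zero. Working toward smaller angles, I'll mark the last nonsignificant step where at least three of the previous four exceed 2.33.

The evidence for better repeatability is limited, so I'll calculate ICC(3,1) under both references and bootstrap the difference over participants. Even a stable ranking may not match their behavioral sensitivity.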